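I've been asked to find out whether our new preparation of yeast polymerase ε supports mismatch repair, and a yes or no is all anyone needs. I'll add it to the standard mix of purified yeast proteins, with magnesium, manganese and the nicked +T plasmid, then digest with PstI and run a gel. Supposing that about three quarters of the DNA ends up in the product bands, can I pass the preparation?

The usual approach is to count everything PstI cuts as repaired, and its flaw is that some unrepaired +T molecules can be cut too. PstI nicks the strand without the insertion, and a nearby nick opposite finishes the break. That is known in yeast reactions with both metals and no Exo1 or Rad27, so I should think about whether it could change my answer.

It affects only a small fraction of the substrate. If I were chasing a faint band, that fraction could be most of my signal, and I'd want a CC substrate and a tube lacking only polymerase before believing it. Here, though, I'm supposing that most of the plasmid becomes cleavable. A small background can't account for that, and nobody needs an exact efficiency.

I'll keep the +T plasmid and digest 100 ng for an hour at 37 °C with the linearizing enzyme and 2 units of PstI. If most of the DNA runs as fragments, I'll record a yes and pass the preparation without any correction.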